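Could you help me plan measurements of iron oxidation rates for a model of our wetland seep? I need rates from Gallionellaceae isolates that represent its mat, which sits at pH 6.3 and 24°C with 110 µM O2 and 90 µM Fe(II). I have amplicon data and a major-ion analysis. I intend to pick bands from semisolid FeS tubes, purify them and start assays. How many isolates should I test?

Which isolates you obtain matters before how many. Semisolid bands see far less oxygen and iron than your seep, so you risk measuring organisms suited to another habitat. Simply omitting the gel lets cells sink with their oxides onto nearly anoxic FeS.

1. Give them somewhere else to settle. On a plain 0.5% agarose base, cast a slanted FeS plug against one wall, keeping an exposed shelf beside it. Add 4 mL of liquid per 10 mL tube, under air.
2. Base that liquid on your seep's major ions, pH and alkalinity, plus 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.
3. In sterile tubes, tune plug size and liquid depth until the shelf approaches 110 µM O2 and 90 µM Fe(II).
4. Grow 10^-4 to 10^-6 dilutions for two weeks at 24°C in darkness. Choose the best shelf deposit by qPCR, run three or four dilution series to 10^-7, and verify purity.
5. Compare isolates with your amplicons, since this lightly tested approach can miss the dominant lineage. Then assay each field-relevant lineage at seep concentrations, alongside killed controls.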